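A reagent can act only on what it reaches. A chemical aimed at the inner face of a membrane transporter may inhibit it only partly, however much is supplied, because little enters the cell. Opening the membrane with sufficient detergent reveals the full effect.

Likewise, lysozyme added to intact bacteria can leave wall fragments that contaminate a purified complex, probably because some wall is inaccessible. Digesting after detergent lysis gives a cleaner preparation. In both cases, success depends on first exposing the target.

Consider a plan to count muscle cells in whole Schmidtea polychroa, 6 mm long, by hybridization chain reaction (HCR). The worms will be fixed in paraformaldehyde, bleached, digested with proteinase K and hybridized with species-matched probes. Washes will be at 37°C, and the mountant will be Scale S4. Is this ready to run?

Probes now take the place of the chemical and the enzyme, with fixed tissue as the likely obstacle. We should suspect that internal cells will be faint and undercounted.

A pilot is needed first. In the smaller S. mediterranea, DEEP-Clear S1 after bleaching (30 minutes, 37°C) markedly increases both deep labeling and brightness. Proteinase K mostly increases penetration, and contributes nothing on top of S1. For this species, compare S1-treated, digested and untreated worms in single deep planes at identical settings. Try room-temperature probe washes, which roughly triple signal in S. mediterranea, with a specificity control. Replace Scale S4, which abolishes HCR fluorescence, with 80% glycerol.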